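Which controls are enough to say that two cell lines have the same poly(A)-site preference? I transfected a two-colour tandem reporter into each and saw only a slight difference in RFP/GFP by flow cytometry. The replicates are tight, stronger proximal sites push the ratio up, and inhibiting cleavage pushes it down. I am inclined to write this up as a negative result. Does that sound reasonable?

**Best answer.** Those controls validate comparisons within a line. A transient reporter can pass both and still understate how much two lines differ. Placing it in the genome can restore the difference, possibly because processing is coupled to transcription, though the reason has not been established.

Flank a doxycycline-inducible copy with piggyBac repeats and deliver it with transposase, rtTA and a selection marker. Use a weak proximal site so that GFP stays measurable. For each line, grow three independent pools, plus three carrying a version with the proximal site deleted.

Give selection about two weeks. An unselected culture that received no transposase should by then fail to light up when induced. Next, induce both lines at once and measure about two days later, provided the ratio is stable. Score each pool as its median log2(RFP/GFP) in RFP-positive cells minus that line's deletion-control value. Higher scores mean greater proximal preference.

The evidence behind this advice is sparse, so also compare endogenous isoforms by 3′-end sequencing or multigene RT-qPCR. Cover intronic sites, where the contrast may be clearer than in 3′UTRs.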